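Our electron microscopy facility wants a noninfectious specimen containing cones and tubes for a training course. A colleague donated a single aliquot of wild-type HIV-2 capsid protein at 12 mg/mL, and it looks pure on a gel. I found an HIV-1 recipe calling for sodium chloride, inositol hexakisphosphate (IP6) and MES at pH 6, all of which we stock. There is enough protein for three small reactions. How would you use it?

Order potassium glutamate first. The anion decides whether HIV-2 capsid protein assembles: 1 M glutamate acts within minutes, while even 3 M NaCl plus IP6 may give nothing. Use pH 7.0 as well, or your trainees will see mostly spheres.

For your first reaction, add protein last, to 5.2 mg/mL, in 1 M potassium glutamate, 50 mM HEPES and 1 mM IP6. Allow an hour at 37 °C. Labs have had mixed outcomes, so substitute NaCl in the second and examine both by negative stain. Save the third for the course.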